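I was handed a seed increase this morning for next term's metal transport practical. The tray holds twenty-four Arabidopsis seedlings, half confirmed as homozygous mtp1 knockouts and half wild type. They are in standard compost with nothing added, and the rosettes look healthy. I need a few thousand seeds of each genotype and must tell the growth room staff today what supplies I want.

Does losing MTP1 affect how I grow these? It would in wheat lacking every copy, where ordinary compost delivers enough zinc to sterilize both sexes. There I would wash the roots and switch to sand and perlite with 0.005 µM zinc. But these are Arabidopsis, whose mtp1 mutants tolerate an ordinary zinc supply and set seed. I will ask for standard compost and feed, sleeve the plants when they bolt, and collect each genotype separately once the siliques have dried.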